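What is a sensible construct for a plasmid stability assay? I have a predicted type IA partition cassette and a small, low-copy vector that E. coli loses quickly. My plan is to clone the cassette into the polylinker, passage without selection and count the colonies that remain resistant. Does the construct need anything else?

Yes. Add one symmetric, high-affinity lac operator on each side of the cassette, including parS, and put lacIq on the backbone. ParB can otherwise spread into replication or marker genes and silence them, making a functional cassette look dead. Keep those genes outside the operators and omit lac inducers. Plasmid-borne lacIq is crucial because bound LacI forms the barrier, and operators relying on the host's supply are insufficient. Evidence for this design is limited, so compare empty and cassette-bearing vectors, each with and without lacIq.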